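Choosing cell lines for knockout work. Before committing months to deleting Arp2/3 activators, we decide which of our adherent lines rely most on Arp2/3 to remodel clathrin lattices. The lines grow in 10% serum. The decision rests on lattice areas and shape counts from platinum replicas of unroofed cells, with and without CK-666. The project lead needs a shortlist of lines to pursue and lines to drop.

1. Collect the ranking data in 0.1% serum, allowing about 18 hours beforehand and 4 hours with 200 µM CK-666. In 2–10% serum, branched actin remains plentiful despite the drug, so useful lines may appear unresponsive.
2. Rank each line against its own equally starved vehicle group, because low serum also expands flat lattices.
3. Record how often lattices touch branched actin in those same images. Controls should show networks, while most drug-treated lattices should have none.
4. Drop an unresponsive line only if it passes that check. Otherwise, mark it unresolved, since inhibition may have been incomplete.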